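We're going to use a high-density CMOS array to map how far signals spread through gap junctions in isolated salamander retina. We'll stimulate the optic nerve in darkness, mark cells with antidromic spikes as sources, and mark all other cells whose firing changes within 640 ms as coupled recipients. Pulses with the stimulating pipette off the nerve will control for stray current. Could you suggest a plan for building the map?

Build two maps, one for brief excitation and one for slow suppression, and test each with a blocker before labeling anything coupled. In this tissue, meclofenamic acid removes suppression from most cells yet leaves excitation, so pooling them risks exaggerating the spread through gap junctions. Lacking an antidromic spike does not make a cell a network recipient, even if off-nerve pulses do nothing.

Track units with spontaneous rates above 1 Hz through 100–200 shocks before the drug and another series during 100 µM meclofenamic acid. Measure each phase against the 320 ms preceding the pulse. In a separate comparison, use 100 µM picrotoxin with 1 µM strychnine to find what requires inhibition.

If the suppression map persists in meclofenamic acid, verify the block independently before interpreting it. If both maps fade while antidromic spikes and resting activity hold, coupling is a candidate for both. If only suppression fades, coupling may contribute to excitation but is unlikely to explain it all. In that event, confirm uncoupling, follow up with glutamate blockers, and title the surviving map “Excitation after nerve stimulation.”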